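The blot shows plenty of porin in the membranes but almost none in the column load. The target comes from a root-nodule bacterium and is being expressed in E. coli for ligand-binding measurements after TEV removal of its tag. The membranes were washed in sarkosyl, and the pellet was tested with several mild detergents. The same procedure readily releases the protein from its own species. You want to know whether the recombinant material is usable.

Every detergent was tested downstream of sarkosyl. In E. coli, that wash can trap an otherwise extractable porin in the pellet, regardless of native-host success, so do not diagnose misfolding yet. Add 1% SB3-14 or 5% Elugent directly to total membranes, run prewashed portions beside them, and blot all fractions at equivalent loading. Drop the wash if omitting it restores recovery. The effect is not known to be general, so confirm it on a small scale. Try TEV in each detergent before choosing, because SB3-14 can block cleavage.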